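Fluorescent reporters are meant to rank RNA hairpins by how well they silence a target. On a long reporter, though, hairpins that cut far from the fluorescent gene can look weaker than they are, possibly because translation continues or the RNA folds differently.

Infrared reflectance is meant to gauge the water in a wheat leaf. Yet the underside can read wetter than the top of the same leaf, probably because tissue structure or composition affects the signal. In each case, something incidental to the question shifts the score.

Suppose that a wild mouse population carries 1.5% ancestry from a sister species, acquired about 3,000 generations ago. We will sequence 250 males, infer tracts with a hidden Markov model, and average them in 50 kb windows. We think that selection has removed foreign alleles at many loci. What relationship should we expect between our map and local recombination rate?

The windows differ in how readily they reveal what is being counted. Wherever that is so, the easy cases seem to hold more, and replication only makes the false difference more precise.

Tract length is our equivalent of target position or leaf face. Selection against foreign DNA should leave more ancestry where recombination is high, but tracts there are short and easily missed. We should therefore suspect a correlation that is too low, perhaps negative, which could lead us to reject a correct hypothesis. Unlike a leaf, a genomic region cannot be turned to a standard face, so we must find out which scales are dependable.

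For similarly old, rare Neanderthal ancestry, callers agree poorly over tens to hundreds of kilobases, and well only above several megabases. Some give negative fine-scale correlations with recombination, probably through uneven detection. The mouse limits must be measured. Build maps with several callers, using mean posteriors and a range of thresholds. Apply the maximal overlap Haar wavelet transform to each chromosome, since ordinary windows mix scales. Find where the maps agree, and test there for a positive correlation that holds across callers and thresholds.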